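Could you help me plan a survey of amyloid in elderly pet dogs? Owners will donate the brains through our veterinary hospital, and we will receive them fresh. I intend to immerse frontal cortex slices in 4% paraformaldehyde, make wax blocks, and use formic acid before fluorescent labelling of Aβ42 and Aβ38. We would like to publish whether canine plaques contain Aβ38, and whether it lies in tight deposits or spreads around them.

A quick result could present something that depends on your fixative as a trait of dogs. You might report that their plaques lack Aβ38, or wear a broad fringe of it, with nothing on the slides to make you doubt either statement.

Both concerns come from APP knock-in mice. In the NL-G-F line, paraformaldehyde gives diffuse Aβ38 halos, whereas Bouin's or Davidson's fluid gives compact plaques. In the NL-F line, on very little evidence, plaque Aβ38 shows after Bouin's but not after paraformaldehyde. Aβ42 labels plaques regardless, so it cannot vouch for the other channel. None of this is established in dogs, so build a check into your first donations.

1. Take matching slices from the left and right frontal cortex of each dog. Pairing keeps differences between animals out of the comparison.
2. Put one in 4% paraformaldehyde and its partner in Bouin's. A day works for mouse hemispheres, but confirm that your slices fix through. Bouin's contains picric acid, an explosive when dry.
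3. Run both through the same dehydration and embedding, and cut 6 µm sections.
4. Dewax and retrieve in formic acid, starting from the mouse conditions of 98% for four minutes. Avoid swapping in citrate autoclaving, which gives faint or absent Aβ42 in NL-G-F tissue.
5. Label Aβ38 together with Aβ42, and also stain for N-terminal Aβ, which shows the halo in mice too.
6. Photograph each pair with unchanged settings, and compare both the margins and the presence of Aβ38.

Should the pairs agree from dog to dog, complete the survey with paraformaldehyde. Should they differ, publish that feature as dependent on fixation and compare dogs only within one fixative. In that event, do not name either appearance as the natural one until you have independent evidence, however clean it looks.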